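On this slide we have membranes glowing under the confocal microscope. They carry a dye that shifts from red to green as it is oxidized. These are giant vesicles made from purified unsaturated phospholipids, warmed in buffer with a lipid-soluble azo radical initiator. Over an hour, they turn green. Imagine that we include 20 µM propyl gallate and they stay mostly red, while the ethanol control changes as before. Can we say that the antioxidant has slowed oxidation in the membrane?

You may remember that propyl gallate can mislead us in starved cells. There it probably converts superoxide into hydrogen peroxide, a signal for filopodia, so we need catalase to test the oxidant's role. But look at what these vesicles contain. They have no oxidases and no machinery for responding to peroxide. The initiator drives a lipid radical chain, which propyl gallate interrupts. So yes, take the result at face value. Compare the green fraction over time with the ethanol control, repeat with fresh preparations, and report the inhibition.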